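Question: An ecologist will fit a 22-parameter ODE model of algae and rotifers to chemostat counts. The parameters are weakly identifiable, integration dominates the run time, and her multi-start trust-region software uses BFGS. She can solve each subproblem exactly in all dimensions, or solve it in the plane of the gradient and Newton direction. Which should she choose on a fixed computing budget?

Model answer: The options differ in how fully they exploit a local description that is partly wrong. A better optimum of that description needn't be a better move in reality, because the additional gain may come from its inaccuracies.

Here BFGS supplies the description, and the twenty extra dimensions give its inaccuracies more room to act. Treating exactness as a free upgrade could leave her with fewer good fits and poorer estimates of grazing rates.

She should provisionally choose the plane. For biochemical models with approximate Hessians, full solutions can achieve fewer successful starts per gradient evaluation, probably through this sensitivity. The record across laboratories is uneven, and extending it to plankton is conjecture. She should therefore pilot both from common starts, defining success as ending within two negative log-likelihood units of the best pooled value. Only a clear win, judged on both the success count and its ratio to gradient evaluations, should move her to the exact solver.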